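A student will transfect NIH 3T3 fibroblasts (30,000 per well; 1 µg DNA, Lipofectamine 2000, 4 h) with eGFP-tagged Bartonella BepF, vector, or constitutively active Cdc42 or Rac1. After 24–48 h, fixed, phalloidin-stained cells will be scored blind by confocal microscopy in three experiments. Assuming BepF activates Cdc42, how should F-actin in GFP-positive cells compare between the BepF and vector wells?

Active Cdc42 drives thin, bundled actin protrusions at the cell edge, and NIH 3T3 cells show this response well. Expressing BepF from a plasmid puts it in the cytosol, where it can act without bacterial delivery, and 24–48 hours is ample time for the cytoskeleton to respond.

One concern is that lipofection or eGFP could itself alter actin. Heavily transfected fibroblasts can round up and leave retraction fibres that resemble filopodia. To change the answer, though, this would have to make most control cells spiky or affect the BepF wells much more strongly. The vector wells receive the same lipid and DNA dose and, assuming the vector expresses eGFP, the same tag. eGFP alone has little effect on actin, and the cells have about a day or more to recover. Scoring spread, moderately green cells with healthy nuclei should keep this background small.

Another consideration is that Cdc42 can activate Rac1, so ruffles and lamellipodia could accompany the filopodia. These would have to engulf nearly all the spikes to hide the effect, which is unlikely. The constitutively active Cdc42 wells will show how much of this mixed appearance to expect under your conditions.

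The GFP-positive BepF cells should therefore show more filopodia or microspikes than the GFP-positive vector cells, probably with fewer or thinner central stress fibres and perhaps some ruffling. Vector cells should mostly retain their normal spread shape, prominent stress fibres and sparse filopodia. BepF cells should resemble the active Cdc42 control, possibly more mildly, more closely than the broad lamellipodia of the Rac1 control. Have the student score the proportion of cells with abundant filopodia, since actin can be reorganised considerably with little change in total phalloidin intensity.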